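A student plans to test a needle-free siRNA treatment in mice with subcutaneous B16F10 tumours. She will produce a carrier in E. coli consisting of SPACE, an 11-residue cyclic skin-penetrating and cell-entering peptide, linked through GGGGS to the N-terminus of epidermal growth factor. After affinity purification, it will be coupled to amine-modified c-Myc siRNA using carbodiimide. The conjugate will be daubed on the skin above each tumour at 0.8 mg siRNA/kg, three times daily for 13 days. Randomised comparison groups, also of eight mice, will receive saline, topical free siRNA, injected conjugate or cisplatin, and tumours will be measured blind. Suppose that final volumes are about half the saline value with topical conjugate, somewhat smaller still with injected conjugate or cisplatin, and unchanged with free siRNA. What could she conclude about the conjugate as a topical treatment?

The conjugate begins as a fusion in which EGF, at about 6 kDa, could mask the much smaller SPACE peptide. However, SPACE sits at the free end of a flexible linker, and its role is to carry larger cargo. Carbodiimide coupling may also leave some cross-linked or inactive material. Either loss would have to be nearly complete to abolish delivery, which fits poorly with halved tumours when free siRNA does nothing.

Each application places roughly 16 µg of siRNA on a 20 g mouse. Much will stay in the outer skin, rub off or be licked away. Swallowed protein and RNA should be digested, so grooming would reduce the dose without plausibly explaining the response. Such losses could contribute to the better result with injection, although tumour volumes cannot give the fraction absorbed.

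Material that gets through may be degraded, cleared or trapped in endosomes, with only a small portion reaching c-Myc mRNA. The carrier or innate sensing of RNA could contribute to growth inhibition. That possibility limits claims about mechanism, but any such effect would still be an effect of the applied preparation.

She could conclude that the topical conjugate inhibits B16F10 growth under this regimen, giving final volumes about half those with saline, whereas free siRNA is ineffective. It appears somewhat less effective than injected conjugate or cisplatin. This supports it as a needle-free treatment in this mouse model. Attributing the benefit specifically to c-Myc silencing would additionally require a scrambled-siRNA conjugate and tumour c-Myc measurements.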